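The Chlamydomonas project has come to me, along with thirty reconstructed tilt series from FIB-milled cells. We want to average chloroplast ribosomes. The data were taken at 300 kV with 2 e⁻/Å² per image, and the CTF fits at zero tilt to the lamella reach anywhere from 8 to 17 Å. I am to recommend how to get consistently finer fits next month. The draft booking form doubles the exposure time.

Doubling to 4 e⁻/Å² would probably buy a better confidence score and about the same fitted resolution. Across roughly 1–9 e⁻/Å², untilted lamella fits follow thickness instead, plausibly because a deeper slab mixes more defocus values and smears the outer rings.

I will measure local thickness in all thirty tomograms, plot the zero-tilt fit limits against it, and recommend milling to the thickness where the fits become good enough. This rests on a correlation that may differ in algae, so I will hold the dose steady and verify that thinner lamellae deliver longer fits.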